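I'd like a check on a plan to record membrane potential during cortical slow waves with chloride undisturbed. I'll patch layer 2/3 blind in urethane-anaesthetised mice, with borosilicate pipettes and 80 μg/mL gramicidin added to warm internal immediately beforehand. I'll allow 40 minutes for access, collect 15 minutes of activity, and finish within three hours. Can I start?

Best answer: Change one thing first. You have a waiting period of the length used in a different preparation, inside a session that can't stretch. If a process finishes sooner than its timetable assumes, only the duds use the full allowance, and they crowd out fresh tries.

Forty minutes is a slice figure. In living cortex, your mixture opens usable patches within about 10, though why is unsettled. Each dud would therefore take an extra half hour, twice the length of a recording.

Monitor series resistance with −10 mV steps from the moment of sealing, and switch to recording slow waves once it flattens out below 100 MΩ. Patches that miss this mark at 10 minutes reportedly never get there. That's practical experience from one group, so keep your resistance curves, but make 10 minutes your default for pulling out and finding another cell.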